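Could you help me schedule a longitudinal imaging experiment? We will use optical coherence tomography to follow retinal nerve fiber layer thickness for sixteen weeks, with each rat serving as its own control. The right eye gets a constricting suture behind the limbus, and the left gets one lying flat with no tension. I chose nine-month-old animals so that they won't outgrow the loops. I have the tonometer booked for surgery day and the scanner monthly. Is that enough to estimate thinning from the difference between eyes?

That difference could badly understate the thinning, because the left eyes may be injured too. Flat sutures often produce sustained hypertension after three to five weeks despite normal readings at surgery. This happens even when eye growth is over.

Start with a pilot. Tie the left loops so loosely that the exposed segments arch clear of the conjunctiva, photograph them, and follow pressure for at least five weeks. Nobody has established how large the gaps must be, so use the eyes that stay normal as your template.

During the main surgeries, inspect the gaps once each knot is finished and retie any flat loop. Being able to slide forceps underneath does not count.

Then book the tonometer for all sixteen weeks, measuring both eyes weekly in awake rats at a regular hour. Commit now to a rule, such as keeping a pair only if at least 80% of left-eye readings are below 20 mmHg. Confirm that threshold against your baselines, watch for drift, and report dropped pairs. Order extra rats, since each failed control costs you a whole pair.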